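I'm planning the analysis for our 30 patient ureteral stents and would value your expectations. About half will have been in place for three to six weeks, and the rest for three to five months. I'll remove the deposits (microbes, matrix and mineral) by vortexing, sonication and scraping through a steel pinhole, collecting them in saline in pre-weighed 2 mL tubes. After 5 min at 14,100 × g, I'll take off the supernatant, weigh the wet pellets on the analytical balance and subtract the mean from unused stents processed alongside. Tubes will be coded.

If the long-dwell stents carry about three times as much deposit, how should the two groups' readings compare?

The pellet weight includes microbes, hydrated matrix, mineral and trapped saline, so differing water retention deserves consideration. Water held in proportion to the deposit leaves the ratio unchanged. Older deposits may be more mineralised and hold less water per gram of solids, but erasing a threefold difference would require the younger material to weigh three times as much wet per unit of solids. That would take a drastic, consistent change in composition. With mixed deposits packed by the same hard spin, a modest shift is more likely, and hydrated matrix is itself part of the deposit being measured.

Residual supernatant and scraped polymer add a background, perhaps a few milligrams as a rough estimate. The unused stents remove its average contribution. Its variation matters for nearly clean stents, but little for pellets of tens of milligrams.

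The long-dwell group should therefore give clearly higher blank-corrected weights, roughly three times those of the short-dwell group, although patient variation may produce overlap between individual stents. The method suits this comparison, with the result reported as total wet deposit mass per stent.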